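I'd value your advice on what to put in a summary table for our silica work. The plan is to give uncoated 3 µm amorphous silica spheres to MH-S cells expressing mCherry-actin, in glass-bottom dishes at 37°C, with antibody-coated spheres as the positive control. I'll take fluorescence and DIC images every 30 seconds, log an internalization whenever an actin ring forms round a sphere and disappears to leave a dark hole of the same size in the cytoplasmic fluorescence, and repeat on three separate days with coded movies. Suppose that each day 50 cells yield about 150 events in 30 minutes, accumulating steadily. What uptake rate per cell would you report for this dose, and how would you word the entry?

Scoring phagocytosis by actin rings grew up around opsonized red cells and latex beads. It relies on targets that are discrete, large enough to resolve, able to exclude cytoplasmic fluorescence, and harmless over the recording. Rigid 3 µm silica spheres meet the first three conditions, and macrophages readily ingest them without antibody.

A sphere pressed into the cell or held in an unsealed cup could also leave a dark hole. However, a ring that surrounds the sphere and then disassembles is the normal sequence of closure, whereas aborted cups generally retract and leave the sphere at the surface, where DIC helps to identify it. Actin coats typically last a minute to several minutes, so 30-second frames should capture the sequence. Occasional miscalls are possible, but a substantial correction would require many cups to mimic completion, which is unlikely for small, smooth spheres.

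Silica does differ from latex in damaging phagolysosomes and eventually killing macrophages. That damage follows uptake, and death generally takes hours. Steady accumulation indicates that neither toxicity nor saturation is appreciably limiting this 30-minute measurement at about three spheres per cell.

The rate is therefore 150 divided by 50 cells and 30 minutes, or about 0.1 sphere per cell per minute. A suitable entry is: "Uncoated 3 µm amorphous silica, MH-S cells, 37°C, [dose]: approximately 0.10 internalizations per cell per minute (3 per cell in 30 minutes), scored by actin ring formation and loss leaving a cytoplasmic void; three independent days, 50 cells per day."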